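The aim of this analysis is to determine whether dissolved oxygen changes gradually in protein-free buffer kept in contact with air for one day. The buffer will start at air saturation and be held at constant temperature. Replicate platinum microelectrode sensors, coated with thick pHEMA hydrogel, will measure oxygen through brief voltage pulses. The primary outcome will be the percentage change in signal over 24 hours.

Each sensor will be pulsed once an hour. A conventional 2-minute schedule enlarges these sensors' signal in air-saturated buffer by roughly two thirds in a day, which a regression would report as increasing oxygen. Hourly reading lowers that drift about twentyfold. Thinning a faster record afterwards is no substitute, because the electrodes have still received every pulse.

For each sensor, we will regress current magnitude on time in hours, multiply the slope by 24, and divide by the fitted starting value. We will report the mean and range of these changes as percentages.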